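DL-AP5 has one job, which is to silence NMDA receptors so that you can see what they do in neurons. Near pH 7.0, though, one of its two mirror-image forms also boosts an acid-sensing channel. That could hide the protection from injury you hoped to see.

Now take a sea urchin embryo. You inject Smad6 RNA to stop the patterning signal BMP. Inject slightly more and you also suppress responses to Nodal, probably because their machinery is related, and you blame BMP for too much. Both tools reach further than their labels say.

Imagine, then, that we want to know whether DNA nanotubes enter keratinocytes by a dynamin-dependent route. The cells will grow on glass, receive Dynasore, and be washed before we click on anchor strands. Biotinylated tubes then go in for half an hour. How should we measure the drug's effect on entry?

Once more we're naming a process by the inhibitor we threw at it, so anything else the inhibitor changes will go under that name. Entry is our BMP, and sticking to the cell may be our Nodal. Lose both and dynamin looks too important. But we have no cleaner isomer to switch to, and no dose known to spare binding.

What we know is that endocytosis inhibitors, given first, reduce both attachment and uptake of DNA nanospheres in endothelial cells, even with chemical anchors. We don't know why, so for keratinocytes, suspect it and check. Titrate Dynasore against binding and cell health. Stain outside tubes in one colour, permeabilise, and stain inside tubes in another. Be ready for both to drop against vehicle, and claim impaired entry only when the inside drops proportionally much further.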